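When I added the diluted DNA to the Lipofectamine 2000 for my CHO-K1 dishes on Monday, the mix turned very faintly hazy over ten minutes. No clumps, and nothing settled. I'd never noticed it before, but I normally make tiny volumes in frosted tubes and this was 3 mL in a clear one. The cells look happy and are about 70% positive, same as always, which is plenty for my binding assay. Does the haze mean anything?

The haze is normal, and it just means that the complexes formed. When the cationic lipid binds DNA, the two assemble into particles large enough to scatter a little light, and the Lipofectamine 2000 instructions have long noted that the mixture may look cloudy. Your small mixes have almost certainly been doing the same thing all along. You can see it now because you're looking through much more liquid, in a tube with clear walls.

Your cells have already given you the best check available. With healthy cultures and your usual 70% positive, the larger mix behaved just as the small ones do, so go ahead and use Monday's dishes for the binding assay. There's no reason to replace the reagent or adjust the ratio.

What would deserve attention is visible flakes, stringy material or a sediment, especially alongside a drop in efficiency. That suggests aggregation, usually because the DNA and lipid were too concentrated when they met. If you ever see it, make a fresh mix with each component fully diluted in serum-free medium before you combine them.

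For future large batches, keep scaling the diluent along with the DNA and lipid so that the concentrations stay the same. Mix gently, keep your usual incubation time, and invert the tube once before dividing it between dishes so that each gets an even share. Don't filter or spin the mix to clear it, since you would be removing the complexes that do the work.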